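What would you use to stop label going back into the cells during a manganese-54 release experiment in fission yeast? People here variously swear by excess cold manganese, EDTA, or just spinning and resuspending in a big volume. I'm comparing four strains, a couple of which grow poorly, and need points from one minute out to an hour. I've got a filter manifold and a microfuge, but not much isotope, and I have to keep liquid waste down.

I'd use a modest cold manganese chase, which acts immediately and adds almost no waste. Load a few mL, wash once, resuspend in warm glucose-containing medium, take time zero, and add 100 µM MnCl2. Filter 200 µL at 1, 2, 5, 10, 20, 40 and 60 minutes, rinsing twice with 2 mL of ice-cold buffer containing 1 mM EDTA.

First check each strain's manganese tolerance with growth curves, which cost no isotope. The chase also enters the cells, so a nearly inhibitory dose may slow label release and mimic an export defect. Then compare 30, 100 and 300 µM on the wild type and your most sensitive strain. Choose the lowest giving maximal loss, staying well below the dose that halves growth.

If the weak strains can't tolerate that, use about 1 mM EDTA as the chase for all four, though it also strips other metals. Large-volume resuspension is gentlest, but costs you the most waste, and spinning makes the one-minute point unreliable.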